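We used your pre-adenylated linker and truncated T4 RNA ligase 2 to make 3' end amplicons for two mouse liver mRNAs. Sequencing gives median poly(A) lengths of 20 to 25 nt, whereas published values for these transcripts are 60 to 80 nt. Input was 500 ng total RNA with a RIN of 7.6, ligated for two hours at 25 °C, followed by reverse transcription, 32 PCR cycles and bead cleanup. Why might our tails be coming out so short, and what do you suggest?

The likeliest cause is PCR bias. Short tails amplify more efficiently and long A runs slip, so 32 cycles can pull the median well down. Try 1 to 2 µg RNA and the fewest cycles that give enough product, aiming for about 20 to 24 in total. A linker with a unique molecular identifier lets you count molecules instead of reads.

Next is the readout. Quality trimming, short reads or requiring sequence on both sides of the tail can discard long tails, so reanalyse untrimmed reads and inspect the rejects. Third, the difference may be partly real, because published methods using oligo(dT) selection miss short tails, and some liver tails vary with time of day. A RIN of 7.6 is unlikely to explain it.

To separate these, first run your existing library on a Bioanalyzer and subtract the non-tail length. If it holds tails of 60 to 80 nt, the loss is in sequencing or analysis. Otherwise, amplify the same cDNA for 20, 24, 28 and 32 cycles and look for downward drift.

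Include a spike-in with a known tail of about 80 nt before the next ligation. If it reads correctly alongside an equally recovered short-tailed standard, believe your numbers. If bias persists, use an RNase H northern with and without oligo(dT), or nanopore direct RNA sequencing.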